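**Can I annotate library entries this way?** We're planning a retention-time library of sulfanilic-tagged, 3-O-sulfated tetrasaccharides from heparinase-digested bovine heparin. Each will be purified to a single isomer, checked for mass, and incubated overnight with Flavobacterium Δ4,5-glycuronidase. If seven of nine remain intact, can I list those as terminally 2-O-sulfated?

**Best answer:** Coelution is the usual objection, but single isomers remove it.

You're relying on a non-reaction, though, and any unmet requirement can produce one. Some enzymes that activate amino acids look dead in an isotope-exchange assay, probably because it also requires them to run backwards.

Your assay likewise asks for more than a free 2-OH. The enzyme's preference for an adjacent 6-O-sulfate is probably part of it. Your library could end up listing sulfates at positions that have none.

These tetrasaccharides often resist glycuronidase with the 2-position unsulfated, so your seven would remain unassigned. Treat them with Δ4,5 2-O-sulfatase (20 milliunits, pH 7.0, 24 hours, room temperature). A loss of 79.96 Da with a retention change marks a 2-O-sulfate. Then compare untagged portions with known compounds, looking for a maximum about 2 nm below the usual 232 nm. Label any disagreement tentative.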